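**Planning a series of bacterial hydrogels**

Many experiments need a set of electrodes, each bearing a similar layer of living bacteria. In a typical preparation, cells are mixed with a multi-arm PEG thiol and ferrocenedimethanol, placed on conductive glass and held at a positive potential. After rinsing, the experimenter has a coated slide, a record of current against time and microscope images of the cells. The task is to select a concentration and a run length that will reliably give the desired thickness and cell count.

The current in these records arises as the electrode oxidizes ferrocenedimethanol. This mediator diffuses outward and oxidizes thiols, linking the PEG into a gel. Live cells probably reduce some of it first, and that portion returns to generate more current without building anything. Qualitatively:

crosslinking rate ∝ oxidant supply rate − competing consumption rate

When the difference is near zero, extra time adds charge but hardly any gel. Diluting the mediator and running to the same charge can therefore leave a slide almost bare. Expect this below about 2 mM, even at an OD600 of 1, and treat 2 mM itself as marginal.

1. Settle the concentration first, with cells in the mixture. Begin at 5 mM and +0.8 V. A higher potential is unlikely to make up for too little mediator.
2. Label about 0.1% of the PEG with a fluorophore distinct from the cells, since cell positions do not show empty gel.
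3. Fix the wait between loading and deposition. Settling can multiply the cell count without altering thickness.
4. Cover 0.5–5 mM and 10–120 s, then rinse the gels and collect confocal stacks.
5. Plot thickness and cell count against Q = ∫I dt, with one curve per concentration.
6. Compare runs at equal charge, noting mean current density, Q/(area × time). Where charge climbs without growth, raise the concentration. If similarly sized inert beads allow gelation there, the cells are the likely cause.
7. Once safely above the minimum, set thickness by time. At 5 mM, expect about 60 µm in 60 s, growing roughly as the square root of time and seldom passing 100 µm.

These figures rest on one formulation, E. coli in 50 mg/mL 4-arm PEG on ITO, and runs of two minutes or less. Diversion by cells is an inference. Repeat the calibration for other organisms, mediators or electrodes, and do not impose the threshold on cell-free gels.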